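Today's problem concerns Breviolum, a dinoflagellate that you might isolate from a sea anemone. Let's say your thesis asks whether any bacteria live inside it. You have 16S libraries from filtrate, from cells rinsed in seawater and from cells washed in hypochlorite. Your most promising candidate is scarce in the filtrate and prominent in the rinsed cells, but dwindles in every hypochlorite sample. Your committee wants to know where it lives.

Tell them it is closely associated and that its location is unresolved, and show them both percentages. Please don't cross it off as a surface dweller. A bacterium that really does inhabit algal cells can go from a third or so of your reads to less than five percent after bleach.

How? Perhaps the bleach harms DNA inside the host. Perhaps the organism divides inside but accumulates outside in a transmissible form. More replicates won't help, since either process would operate in every flask. And of course it could simply be stuck to the wall. The evidence here is thin, and the mechanism is unsettled, so you cannot correct the numbers. You have to look.

Use fluorescence in situ hybridization, with a probe for your candidate and an antisense probe as the control. Slice the confocal stacks orthogonally to see which side of the wall each spot is on. Search many cells, because dominating the reads doesn't mean occupying every alga. Confirm by transmission electron microscopy if you can, and then give your committee a location.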